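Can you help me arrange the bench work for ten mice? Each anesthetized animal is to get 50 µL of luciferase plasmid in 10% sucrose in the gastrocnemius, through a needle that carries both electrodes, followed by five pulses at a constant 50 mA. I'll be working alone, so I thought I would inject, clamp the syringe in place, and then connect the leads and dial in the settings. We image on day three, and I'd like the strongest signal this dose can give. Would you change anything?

Move the wiring and dialing to the start. Sucrose lowers the conductance of mouse muscle only briefly, and at constant current, one minute spent on the stimulator after injecting costs about half your expression. The likely reason is that, as conductance recovers, your 50 mA produces less voltage and a weaker field.

For each of the ten mice, connect the leads and set five 4 ms square pulses at 50 mA, with a 120 V limit, before inserting the needle. Keep the trigger by your free hand, inject, center the electrodes in the bolus, and fire at once.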